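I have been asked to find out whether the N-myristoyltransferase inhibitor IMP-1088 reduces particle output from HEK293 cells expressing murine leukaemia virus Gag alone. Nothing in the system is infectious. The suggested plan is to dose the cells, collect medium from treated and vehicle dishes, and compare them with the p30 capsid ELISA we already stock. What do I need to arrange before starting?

I need to establish that this ELISA follows particles, because it counts soluble antigen too. With PCLX-001 in one THP-1 line expressing HIV-1 Gag–GFP, supernatant p24 roughly triples while particle release becomes undetectable. My drug, cells and Gag differ, so I can assume neither a rise nor a trustworthy reading.

I'll book the ultracentrifuge, clear each medium at 3,000 g for 10 minutes and split it. One part goes to ELISA. The other goes through 20% sucrose at 35,000 rpm in an SW 55 Ti for 1 hour at 4°C. I'll resuspend the pellets in 100 µl and blot 30 µl for Gag, keeping bands in the linear range.

I also need a treated sample spiked with 4 ml of vehicle supernatant. If that lane or the vehicle lane is empty, I'll fix recovery or detection and repeat.

Proportional changes will let me use ELISA for this drug, dose and time. Different fold changes, even in the same direction, would show a mismatch without explaining it, and I will then report pelleted Gag.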